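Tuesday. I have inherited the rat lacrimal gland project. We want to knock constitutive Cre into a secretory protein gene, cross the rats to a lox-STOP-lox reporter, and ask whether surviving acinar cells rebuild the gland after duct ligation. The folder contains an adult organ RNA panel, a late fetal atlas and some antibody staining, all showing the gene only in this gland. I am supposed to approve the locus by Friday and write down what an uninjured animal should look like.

What will a fluorescent cell actually tell me? Only that it, or some ancestor, once made enough Cre. Nothing in this folder covers the earliest ancestors, and examining a direct reporter in adults wouldn't either. Mouse BCMA looks just as tidy, being restricted to antibody-secreting cells, but it is transcribed at the 4- to 8-cell stages and its constitutive Cre lights up the whole body. A similar pulse here would make my regeneration trace meaningless.

So I need separate expression values for oocytes, zygotes, 2-, 4- and 8-cell embryos, morulae, blastocysts, and stages during and just after implantation. I won't pool them or stop at a negative blastocyst. Where rat data are missing, mouse data are only a hint, and I can run RT-qPCR on staged embryos.

If I find early transcripts, I'll warn of widespread or mosaic labeling and propose adult-induced CreERT2 with uninduced controls. I know of no expression threshold that guarantees recombination. Either way, I'll compare gland, blood and liver with Cre-negative reporter littermates before we expand the colony.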